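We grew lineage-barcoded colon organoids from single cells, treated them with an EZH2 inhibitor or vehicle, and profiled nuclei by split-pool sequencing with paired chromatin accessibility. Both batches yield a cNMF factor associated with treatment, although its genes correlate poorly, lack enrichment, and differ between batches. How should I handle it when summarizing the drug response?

Most pipelines would discard it, which loses the response if nuclei are each activating different genes. Such variability can recur without gene overlap. Measure correlations among high-usage nuclei, and correlate each organoid's median usage with its cells' median distance from their centroid. Compare both with factors refitted after independently shuffling every gene. Lower similarity and a stronger dispersion association suggest a variability axis. Evidence for drug treatments is lacking, so before using that label, require support from accessibility entropy and confirm the associations at matched depth and among treated organoids alone.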